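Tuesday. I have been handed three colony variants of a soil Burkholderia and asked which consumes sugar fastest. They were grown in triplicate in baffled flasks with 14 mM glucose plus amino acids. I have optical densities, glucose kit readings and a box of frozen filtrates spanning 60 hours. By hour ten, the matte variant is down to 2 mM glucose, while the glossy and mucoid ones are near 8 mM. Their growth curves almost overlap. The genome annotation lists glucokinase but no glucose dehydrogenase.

Matte has lost twice as much glucose without making more cells, so I need to find that carbon. It could still be in the broth as gluconate, which the kit cannot see. The annotation does not reassure me, because Burkholderia with no assigned enzyme can convert most of its glucose and eat the product later. Even isogenic variants can differ widely in this.

I will run the filtrates and blank medium by proton NMR with an internal standard, including every sample near glucose depletion. The last sample alone could miss the whole episode. For each flask I will calculate S = glucose + gluconate + any 2-ketogluconate, then carbon consumed = 6 × [S(0) − S(t)].

If matte held 10 mM gluconate and glossy held 3 mM, they would have consumed 12 and 18 mmol C/L, reversing the apparent order.

Next I will plot each compound and S against growth, use replicate scatter to judge when S really falls, and check that sugar and amino acid removal can support the biomass. Until then, my table says "glucose remaining" and ranks nothing.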